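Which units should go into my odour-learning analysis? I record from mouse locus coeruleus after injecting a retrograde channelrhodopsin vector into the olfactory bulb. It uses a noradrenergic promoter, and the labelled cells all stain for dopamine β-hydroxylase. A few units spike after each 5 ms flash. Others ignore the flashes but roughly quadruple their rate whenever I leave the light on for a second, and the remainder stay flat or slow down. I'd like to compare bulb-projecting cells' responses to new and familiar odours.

Your staining is the key detail: the opsin is confined to noradrenergic cells. Activating them appears to inhibit unlabelled neighbours, so a unit that repeatedly accelerates under light probably expresses the opsin itself. Retrograde labelling often yields small photocurrents, and a 5 ms flash ends long before such a cell reaches threshold. Keeping only flash followers would throw away around a third to a half of your excited units.

Run ten to twenty 1 s pulses, leaving 15–20 s between them. Test counts during light against the immediately preceding second with a paired permutation test. Count a unit as tagged if the rise is consistent, p < 0.01, and its evoked spikes look like its spontaneous ones. Publish latency and jitter as descriptions only. Your flat and suppressed units are untagged if recorded near responders, though some could be projection cells the vector missed.

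The inhibition evidence is from young rat slices and not every lab finds the same, so check your preparation with opsin-free mice and, for crucial units, collision tests from the bulb.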